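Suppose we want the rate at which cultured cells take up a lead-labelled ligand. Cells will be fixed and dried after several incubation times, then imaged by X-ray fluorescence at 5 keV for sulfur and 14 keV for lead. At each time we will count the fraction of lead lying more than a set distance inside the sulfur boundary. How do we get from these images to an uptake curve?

Take a round cell of radius R with label at radius r. Its true distance from the edge is d = R − r, but our two radii come from different scans.

Fixed, dried HeLa cells can appear to shrink during 5 keV mapping, so allow for that here. Model it as uniform scaling by an unknown factor s < 1.

If the outline is captured before contraction and the label afterwards, we measure R − sr. Surface ligand gains a false depth of (1 − s)R, which can count as uptake and distort the rate. Marker alignment only translates coordinates, so it cannot remove s.

Recording lead first gives r before any 5 keV exposure. The outline may still contract, giving sR − r and making internal ligand look shallower. This order yields usable maps, but has not been shown to be more accurate.

Because laboratories' results disagree, check s locally as final width divided by initial width, using on-stage photographs of scanned and unexposed cells. Acquire 14 keV first and 5 keV last, and admit near-edge assignments to the fit only where s equals 1 within scatter.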